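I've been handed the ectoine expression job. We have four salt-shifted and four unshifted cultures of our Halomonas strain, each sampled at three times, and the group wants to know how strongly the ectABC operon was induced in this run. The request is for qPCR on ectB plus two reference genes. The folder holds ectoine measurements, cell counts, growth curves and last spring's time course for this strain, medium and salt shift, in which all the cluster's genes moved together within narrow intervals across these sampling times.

Can ectB speak for the operon? I would doubt it if the only argument were that the genes are co-transcribed. Neighbors can rise, fall or stay flat under one stress, and then a lone assay describes only its own target. But the time course in the folder settles that. Every gene was measured, and they tracked each other in this strain, under this treatment, over this window. The intervals were narrow, so the agreement means something. I'll run ectB as requested.

First, I'll extract the RNA, treat it with DNase, check its quality and reverse-transcribe equal amounts. I'll carry along controls without reverse transcriptase to reveal leftover DNA.

Second, I'll run a dilution series for the three primer pairs to confirm near-perfect efficiency, and look for single melt peaks.

Third, I'll plate the samples in duplicate with water blanks, mixing shifted and unshifted samples on each plate. I'll make sure that salt hasn't moved the references.

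Fourth, I'll average the duplicate wells and calculate ΔCq as the ectB Cq minus the mean of the two reference Cqs. At each time, unshifted ΔCq minus shifted ΔCq gives log2 induction, and two raised to that power gives the fold change.

Fifth, I'll get confidence intervals from a model with salt, time and their interaction. Culture goes in as a random effect because each flask was sampled repeatedly. My replication is four cultures per group, however many wells I fill.

Last, I'll plot induction beside ectoine per cell and growth, remembering that the product may trail the transcript.

The report will give this as induction of the operon, measured through ectB, and point to the spring data as support. A different strain or stress would need that agreement checked afresh. This run needs only the primers already in the freezer, so I'll book the machine.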